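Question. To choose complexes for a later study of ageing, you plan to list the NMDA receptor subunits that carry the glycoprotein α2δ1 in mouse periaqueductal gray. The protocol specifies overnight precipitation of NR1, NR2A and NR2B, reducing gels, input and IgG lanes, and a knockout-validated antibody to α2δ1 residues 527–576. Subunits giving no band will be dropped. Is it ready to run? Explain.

Model answer. The protocol infers absence from one recognition site on a heavily decorated molecule. When decoration varies between populations, some can escape the probe although they are plentiful. Thus certain layers of oat grain barely stain for the polysaccharide xylan, probably because acetyl groups cover it, while adjacent cells stain well.

Each receptor subunit may similarly hold a distinct population of α2δ1. None of the controls shows that every bound population is detectable, so genuine complexes could be dropped from the study.

The plan therefore needs revision. This internal antibody can give good input and NR2A bands while missing α2δ1 with NR1 and NR2B, although glycosylation is only a proposed explanation. I would split every eluate among replicate blots, probing chiefly for the α2 N terminus and confirming with δ1. Gradient gels and 0.2 µm PVDF will retain both chains. I would drop a subunit only if it was captured well and all probes were negative.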